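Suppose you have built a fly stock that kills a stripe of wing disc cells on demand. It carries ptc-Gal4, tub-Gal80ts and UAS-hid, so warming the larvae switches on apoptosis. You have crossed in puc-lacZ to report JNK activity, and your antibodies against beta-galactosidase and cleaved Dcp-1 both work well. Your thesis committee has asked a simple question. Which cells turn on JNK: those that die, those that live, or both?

Your answer will depend on when you move the vials. Caspases come on first, and the reporter follows hours later. Then, far into apoptosis, cells lose the reporter, probably because of the death process itself. You need to fix between those stages.

Dissect straight after a short pulse, and you will see caspase with hardly any reporter induction. Heat for 16 hours and allow recovery, and you will see bright survivors beside dim dying cells. You could easily conclude that only survivors respond, and you would be wrong.

So accept less killing. First, include UAS-GFP to mark the driver domain, since GFP lasts through recovery. Raise the larvae at 18 °C, give them six hours at 30 °C, return them to 18 °C for six hours, and dissect. Expect reporter in both dying and surviving cells.

Second, prepare two comparisons. Discs fixed at the end of the pulse show what recovery adds. Identically shifted discs without hid give you the baseline.

Third, let the staining guide you. If caspase is active but the reporter is at baseline, extend recovery first. If death is extensive and only survivors are labeled, shorten the pulse. If you change driver, tissue or reporter, sample 0, 6, 12 and 24 hours of recovery.

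Fourth, score GFP separately from caspase. Some cells survive hid expression, so a labeled survivor inside the stripe may be responding to its own Hid. It does not prove signaling from dying neighbors.

Treat these times as starting points to check in your own discs. They rest on limited, qualitative imaging that does not separate pulse length and cooling from total elapsed time, and a long pulse without recovery remains untested. Phospho-JNK staining may need different timing. Finally, if you block death with p35, you should not expect this signal loss, because undead cells retain the reporter.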